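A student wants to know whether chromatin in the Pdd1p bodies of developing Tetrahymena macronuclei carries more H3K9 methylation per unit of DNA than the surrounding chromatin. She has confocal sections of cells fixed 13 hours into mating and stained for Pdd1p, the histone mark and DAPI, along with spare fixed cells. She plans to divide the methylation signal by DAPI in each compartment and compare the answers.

Dividing by DAPI would probably exaggerate methylation per unit of DNA in the bodies.

To see why, define each channel's contrast as R = (mean body intensity − background) / (mean nucleoplasm intensity − background). Her comparison equals R(mark) / R(DAPI), which works only if DNA yields equal DAPI fluorescence in both compartments. Yet these DAPI-dim bodies stain intensely with anti-DNA antibody, and fluorescence in situ hybridization (FISH) shows germline-limited DNA collecting there. They probably concentrate DNA that binds DAPI poorly. Her denominator would then be too small, making even uniform methylation look enriched.

No correction factor is established, and because the cause is unknown, another dye could fail too. She therefore needs a new denominator.

1. Stain spare cells for Pdd1p and the mark, adding a sequence-independent antibody against double-stranded DNA. Use different host species, and retain DAPI.
2. Titrate antibody and permeabilization until contrast stabilizes. Bright rims alone may indicate poor penetration.
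3. Verify that DNase removes the DNA antibody signal and RNase spares it. Omit that antibody to check for bleed-through and cross-reaction.
4. Trace discrete bodies from Pdd1p alone in single sections, filling any holes in the DAPI nuclear mask so that bodies are retained.
5. Calculate every R from identical regions. Expect the DNA antibody above 1 and DAPI below 1, and report both.
6. On parallel cells, perform FISH for a repeated eliminated element and then immunostain Pdd1p. Overlap establishes that this DNA is present, without measuring total DNA or excision.
7. Calculate R(mark) / R(anti-DNA).

A result above 1 means that the mark's staining is more enriched than the DNA's. She should call this relative staining, since antibody binding depends on accessibility and conformation, the underlying evidence is qualitative, and the ratio is not a validated assay.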